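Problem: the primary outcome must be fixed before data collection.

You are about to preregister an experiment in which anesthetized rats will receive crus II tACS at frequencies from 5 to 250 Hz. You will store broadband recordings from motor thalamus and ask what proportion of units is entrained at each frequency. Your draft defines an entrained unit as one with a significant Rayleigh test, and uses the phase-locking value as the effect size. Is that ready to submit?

Diagnosis: The draft would commit you to missing or understating many of the best responses. Between 80 and 125 Hz, close to peak entrainment, most responsive thalamic units fire in two clusters about half a cycle apart. Both of your measures rest on a mean vector in which these clusters offset each other, completely so when they are equal. Switching to pairwise phase consistency would leave the same problem.

Remedy: Register a second score, calculated on doubled phases, so that opposed clusters add together. Specify the procedure in this order.

1. Stimulus artifact will be removed before spike detection by subtracting a moving average of 40 cycles. This is preferred to notch filtering, which spares harmonics.

2. Every unit will have a phase histogram and two scores at every frequency. For N spikes with phases θ, these are PLV1 = |mean(exp(iθ))| and PLV2 = |mean(exp(2iθ))|. Both are required throughout, because single peaks prevail at the low end of the sweep and beyond about 150 Hz.

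3. A unit will count as entrained when max(PLV1, PLV2) > 4.2/√N. For comparison, either score reaches about 2.1/√N by chance one time in a hundred. The cutoff has not been shown to be optimal, but it is conservative and easy to fix in advance.

4. For entrained units with PLV1 on top, PLV1 will be the effect size, even if PLV2 also passes.

5. For entrained units with PLV2 on top, spike shapes and remaining artifact will be reviewed across phases to exclude spurious or lost spikes. Clean responses will be classed as bimodal, with PLV2 as the effect size. Others will be recleaned and rescored.

6. All remaining units will be listed as having no detectable entrainment, together with N.

Replace the Rayleigh criterion with these steps, name the proportion passing step 3 after artifact review as your primary outcome, and submit.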